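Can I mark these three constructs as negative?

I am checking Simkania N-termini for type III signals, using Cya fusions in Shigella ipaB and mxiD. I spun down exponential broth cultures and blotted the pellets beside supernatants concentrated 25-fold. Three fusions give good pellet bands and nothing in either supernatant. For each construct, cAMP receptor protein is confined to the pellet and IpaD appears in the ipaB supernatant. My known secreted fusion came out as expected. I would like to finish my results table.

**Best answer:** Yes, record all three as "no signal", and list liquid culture as the assay.

A negative deserves another experiment when it comes from a colony blot, because many secreted fusions fail to form a halo. The remedy in that case is to grow them in broth and examine concentrated supernatant. Your measurements came from broth to begin with, so that concern does not apply.

Your blots also contain everything the call requires. The pellet bands establish expression, IpaD shows that each ipaB transformant can secrete, and the retained cAMP receptor protein shows that the cells stayed intact. Had there been a supernatant band, you would have needed to weigh it against the total amount of fusion. With empty lanes, there is nothing to calculate.

In the legend, say that Shigella did not detectably secrete these fusions. As with any final negative, check the annotated start codons against orthologs to make sure that you fused the true N-termini. A fusion can also display a real signal poorly, so avoid claiming that Simkania never exports the native proteins.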